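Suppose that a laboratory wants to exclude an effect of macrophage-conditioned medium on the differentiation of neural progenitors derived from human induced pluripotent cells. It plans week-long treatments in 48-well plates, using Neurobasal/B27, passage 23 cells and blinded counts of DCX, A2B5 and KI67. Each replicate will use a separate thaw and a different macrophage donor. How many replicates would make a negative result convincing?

Pseudoreplication is the familiar danger, but separate thaws and donors deal with it here.

What the replicates do share is one culture recipe and one cell age. A power calculation assumes that a real effect can reach the readout. When the test conditions prevent that, repetition only narrows the confidence interval around a misleading zero.

These progenitors might thus yield a very precise finding of no differentiation, made more persuasive by a fall in KI67. There are grounds for suspicion in a closely related assay. In embryonic stem cell-derived neural stem cells given monocyte-conditioned medium, Neurobasal/B27 can mask differentiation while proliferation still declines, and extended passage can erase the glial response. The evidence is limited and the cause unknown, so whether this carries over must be tested.

The replicate number should therefore wait for a pilot. Take progenitors below passage 10 and at passage 23, and culture each in Neurobasal and in KnockOut DMEM/F-12, both with 2% B27. Give all four groups the same conditioned batch, matched cell-free controls and a known inducer in separate wells. Masking should appear as a treatment effect that depends on base or passage, so examine those interactions. Then calculate sample size from the variability of low-passage cells, in the media where the inducer raises the markers.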